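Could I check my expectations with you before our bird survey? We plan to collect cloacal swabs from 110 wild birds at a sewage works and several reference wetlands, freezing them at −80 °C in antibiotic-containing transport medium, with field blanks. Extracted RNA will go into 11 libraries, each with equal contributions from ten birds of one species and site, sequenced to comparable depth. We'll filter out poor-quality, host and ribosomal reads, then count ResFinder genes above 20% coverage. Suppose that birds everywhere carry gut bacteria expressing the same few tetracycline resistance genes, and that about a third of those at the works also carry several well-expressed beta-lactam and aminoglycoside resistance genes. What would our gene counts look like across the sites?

The count responds to how many distinct resistance sequences have enough reads to cover more than a fifth of their length. Once a gene passes that threshold, further expression adds nothing, so the shared tetracycline genes should set a similar baseline everywhere.

Pooling could hide the extra genes by missing or diluting carriers. At a prevalence of one third, however, a pool of ten has only about a 2% chance of containing none, assuming carriers are spread across species. A typical pool holds three or four, diluting their transcripts roughly threefold. Well-expressed genes should tolerate that, since a few reads can cover 20% of a 1 kb gene. Only a library with very little bacterial RNA would be likely to lose them.

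A false signal could come from reagent contamination or from antibiotics in the medium inducing expression. Contaminants such as blaTEM should also appear in blanks and reference pools. Induction is limited by prompt freezing and cannot create absent genes. Neither would plausibly produce several genes confined to the works, so without the extra carriage, counts would be roughly level across sites.

The reference libraries should therefore each show the same few tetracycline genes, while all or nearly all works libraries show those plus several beta-lactam and aminoglycoside genes. As an illustration, that might be three genes against seven to ten. The higher count would correctly reflect greater expressed diversity at the works, though it would not reveal what fraction of birds carry it.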